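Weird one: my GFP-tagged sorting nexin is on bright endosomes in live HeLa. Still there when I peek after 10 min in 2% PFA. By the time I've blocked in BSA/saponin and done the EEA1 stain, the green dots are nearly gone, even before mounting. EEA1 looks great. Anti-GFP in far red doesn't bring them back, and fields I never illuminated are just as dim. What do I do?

Most likely the saponin is washing out an underfixed protein. Sorting nexins sit peripherally on the membrane, and ten minutes in 2% PFA may leave yours poorly crosslinked, so it stays put until you permeabilize. The unilluminated fields rule out bleaching, the failed anti-GFP argues against quenching, and good EEA1 says the endosomes survive.

I'd fix in fresh, methanol-free 4% PFA for 20 minutes at room temperature, adding it prewarmed to 37°C to help preserve tubules. Quench in 50 mM ammonium chloride for 10 minutes. Then keep detergent exposure short, with 0.05% saponin in BSA for a 15 minute block, an hour in primary and 30 to 45 minutes in secondary. Keep saponin in both antibody solutions, since its effect is reversible.

To confirm the cause, fix two dishes the old way and image the same cells before and during 30 minutes in BSA, one with saponin and one without. Loss only with saponin means extraction. If both fade, the protein is dissociating without detergent or the block is at fault, so make it fresh and check that it's near pH 7.4. Run a third dish with the stronger fix and saponin, and you'll know that afternoon whether it's solved.

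If the dots still go, add 0.05 to 0.1% glutaraldehyde to the PFA and quench with fresh sodium borohydride at 1 mg/ml for about 10 minutes. Check EEA1 again, as glutaraldehyde can mask epitopes, and keep the anti-GFP in case the GFP dims. Another option is a five minute permeabilization with about 20 µg/ml digitonin, followed by detergent-free staining, though even a mild detergent may remove a poorly anchored protein. I'd avoid Triton and methanol, which strip more lipid.

If aldehydes alone aren't enough, try anchoring it first with MBS, which crosslinks amines to thiols. Use 400 µM, freshly diluted in buffer free of Tris, glycine and thiols, for 20 minutes, then 200 µM in the fixative. This is a plant cell method that may not carry over to HeLa, so compare with and without MBS and check the pattern against your live cells.

Should nothing hold it, image the GFP after fixation on a gridded dish, then stain for EEA1 and relocate the same cells. You could also image live with low levels of mCherry-Rab5, if any early endosome marker will do.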